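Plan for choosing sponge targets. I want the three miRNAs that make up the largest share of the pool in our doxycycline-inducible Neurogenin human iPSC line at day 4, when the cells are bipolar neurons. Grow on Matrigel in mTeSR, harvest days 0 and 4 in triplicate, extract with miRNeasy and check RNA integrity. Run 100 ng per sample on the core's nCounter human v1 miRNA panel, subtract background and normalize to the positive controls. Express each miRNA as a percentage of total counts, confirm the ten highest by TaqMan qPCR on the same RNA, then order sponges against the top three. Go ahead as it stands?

Before ordering anything, I should check that a share of counts really means a share of molecules. Extraction seems safe enough. miRNeasy retains small RNAs, and although GC-poor species can be lost from very sparse samples, I will have plenty of cells. Matrigel and medium should contribute little beside that much cellular RNA.

Leftover stem cell miRNAs could rank highly at day 4, either persisting in neurons or coming from cells that escaped induction. The day 0 samples will identify those candidates, and I can see whether the cultures are uniformly bipolar. If miR-302 persists in the neurons, it legitimately belongs to the pool I asked about.

The conversion into counts troubles me more. Each miRNA must anneal to a bridge, be ligated to a tag and then hybridize to its probes. Efficiency varies with sequence, and variants with altered 3′ ends may ligate poorly and be washed away. Those biases largely cancel when I compare one miRNA between days, but they remain when I compare different miRNAs, which is my whole purpose. Positive controls rescale each lane without correcting individual probes, and triplicates reproduce the bias. Anything absent from the old v1 panel also vanishes from my denominator. One efficient probe could make a middling species look dominant.

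Would TaqMan rescue me? Uncalibrated assays have their own reverse transcription efficiencies, and testing only the ten highest cannot recover an abundant miRNA that was undercounted into twentieth place. I could confirm that all ten are present and still choose the wrong three.

So I won't proceed as written. I'm confident the percentages would be distorted, though whether that would change the top three is only a substantial risk. I'll nominate candidates from the same RNA by small RNA sequencing with randomized adapter ends, then measure the leading ten by TaqMan against synthetic RNA standard curves, since sequencing retains some bias too. The sponges will be ordered against the three with the most copies.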